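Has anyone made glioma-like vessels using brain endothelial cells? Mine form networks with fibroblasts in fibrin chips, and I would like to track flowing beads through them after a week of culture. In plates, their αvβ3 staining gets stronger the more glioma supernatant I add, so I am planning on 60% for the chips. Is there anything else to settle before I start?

Choosing 60% from staining could give you bright vessels that carry no beads. At half or above, networks become misshapen and flow is undependable. Try roughly one-third supernatant from hour 48, after dropping added VEGF and FGF at hour 24, the regimen that dose worked with. Test keeping both factors as well, with and without supernatant, since ordinary networks perfuse that way in some hands.

The threshold is not established for glioma, so include a lower fraction. Pick one that changes vessel shape yet reliably lets 70 kDa dextran through on day seven.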